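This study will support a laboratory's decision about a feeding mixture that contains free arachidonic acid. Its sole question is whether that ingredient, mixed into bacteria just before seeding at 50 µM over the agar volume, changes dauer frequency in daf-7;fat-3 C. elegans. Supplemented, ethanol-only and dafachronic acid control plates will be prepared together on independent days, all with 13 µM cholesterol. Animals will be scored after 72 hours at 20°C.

Compare the free acid directly with vehicle, as designed. Calculate the dauer fraction on each plate, average within each condition and day, and take the supplemented-minus-vehicle difference for each day. Report the mean difference with its confidence interval, treating days as the independent replicates. Score plates blind, and use the dafachronic acid group to verify that the assay can register a reduction.

Reagent form becomes a problem when a negative result is used to argue that arachidonate is irrelevant to the arrest. By this route and at this dose, methyl arachidonate reduces dauer formation in the strain even though the free acid does not detectably do so. The present question, however, concerns only the free acid as an ingredient. Any limit on its persistence or absorption is part of the treatment being evaluated, and an ester group would address a different question.

If the interval is narrow and includes zero, conclude that the ingredient has no detectable effect at this dose by this route. Proceed with the three planned groups.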